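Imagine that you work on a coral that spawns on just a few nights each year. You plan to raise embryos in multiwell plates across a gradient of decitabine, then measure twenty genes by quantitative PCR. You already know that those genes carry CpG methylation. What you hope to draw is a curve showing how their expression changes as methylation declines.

Look at your horizontal axis. It shows drug concentration, and you might simply be plotting increasing injury. In the anemone Nematostella, decitabine, azacytidine and zebularine are all very toxic for little demethylation, while GSK-3484862 removes most of the marks and leaves embryos looking normal. In the worm Owenia, zebularine is usable, but buys you only a few percent. Which will your coral resemble? Even kinship won't tell you.

So spend your first spawning comparing compounds. Give sibling wells decitabine, GSK-3484862 at around 5 micromolar, zebularine from 10 to 100 micromolar, or matching solvent, and do that for at least three crosses. Watch them cleave and gastrulate. Then read methylation itself, as the share of CpG calls that are methylated, using shallow enzymatic methyl sequencing with conversion controls.

Carry forward the lowest dose that lowers this share reproducibly and still permits gastrulation and proper patterning. Now take your control-minus-treated differences. Divide their standard deviation by their mean, square that, multiply by eight and add two. That is roughly how many crosses give you 80% power to detect the loss you can really achieve, which may be small.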